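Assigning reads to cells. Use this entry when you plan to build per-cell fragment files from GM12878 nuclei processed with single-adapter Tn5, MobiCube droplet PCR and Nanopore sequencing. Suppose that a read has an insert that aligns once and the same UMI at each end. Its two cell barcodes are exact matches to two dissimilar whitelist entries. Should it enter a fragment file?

Equal UMIs are routine in these libraries and are no reason to reject a read whose ends name one cell. This read names two, so the usual exclusion applies.

1. Compare both barcodes with the whitelist in the same orientation, because cell assignment depends on them.
2. Mark two clearly different entries as a conflict. Neither a shared UMI nor a clean alignment tells you which cell supplied the insert.
3. Remove the read, whatever produced the conflict, because choosing either barcode risks crediting the wrong cell.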